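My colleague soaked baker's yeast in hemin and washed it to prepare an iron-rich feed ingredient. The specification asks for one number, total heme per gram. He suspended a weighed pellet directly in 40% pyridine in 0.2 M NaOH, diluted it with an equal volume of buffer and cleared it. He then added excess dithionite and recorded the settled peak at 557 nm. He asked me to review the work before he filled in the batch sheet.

His procedure is sound. Strong pyridine on intact yeast causes trouble when the question is how much hemin the cells have reduced, because it raises the ferrous signal, probably through lysis. That question calls for a brief wash in 10% pyridine. Here the specification concerns total heme, and dithionite deliberately reduces all of it, so any earlier reduction changes nothing. He should calculate micromolar heme as 1000 × corrected A557 / 34.7 for a 1 cm path, multiply by the diluted extract's volume in liters, and divide by pellet mass to report micromoles per gram.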